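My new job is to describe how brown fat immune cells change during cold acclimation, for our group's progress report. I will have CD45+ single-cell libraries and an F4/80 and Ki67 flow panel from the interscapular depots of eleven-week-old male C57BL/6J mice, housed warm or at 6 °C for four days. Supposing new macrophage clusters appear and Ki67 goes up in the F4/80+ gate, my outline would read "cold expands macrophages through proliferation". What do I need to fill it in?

That outline assumes the accumulating cells are the cycling ones, so I need to treat these as separate questions. In this model, lipid-handling and interferon-responsive macrophages emerge as residents decline, while most immune proliferation transcripts belong to dendritic cells. Monocyte-derived dendritic cells also expand and transcribe Adgre1, the F4/80 gene. They would be my likeliest explanation for the flow signal, though I can't take their surface F4/80 as established.

I'll annotate the libraries first. Folr2 and Mrc1 will give me resident macrophages, and Trem2 and Gpnmb the lipid-handling ones. Cd209a will pick out monocyte-derived dendritic cells, and high Irf8 with Naaa the type 1 dendritic cells. Then I'll plot Adgre1 beside Mki67 and Birc5 and see which clusters hold the proliferation transcripts.

My flow panel has only F4/80 to name the cells, so its counts and Ki67 values go under "F4/80+ myeloid cells", and I won't use them to explain macrophage expansion. I'll write one paragraph on which populations change in abundance and another on which ones cycle, naming each from its cluster markers.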